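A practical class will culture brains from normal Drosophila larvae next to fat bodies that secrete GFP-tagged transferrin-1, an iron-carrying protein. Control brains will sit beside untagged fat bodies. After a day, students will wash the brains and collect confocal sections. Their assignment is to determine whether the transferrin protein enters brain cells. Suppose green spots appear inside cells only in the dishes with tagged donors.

Question 1. When does scoring GFP give a misleading answer in cultures like these?

It misleads when the tag is taken as a measure of iron supply. Cultured fly prothoracic glands that are iron-starved through AGBE knockdown show relief when given blood from iron-fed ferritin-GFP larvae, although no GFP is detectable in them. Conversely, glands lacking the trafficking protein Evi5 collect transferrin-GFP and stay starved.

Question 2. Does that difficulty affect this assignment?

It does not. The students are asked whether a protein enters cells, and they are looking at the label on that very protein. Transferrin-GFP is a working reporter of uptake in normal larval brain. Their answer makes no claim about how much iron arrives or whether the cells can use it.

Question 3. How should they score the images, and what should they conclude?

They should use the control brains to set the background and count brighter spots in optical sections through cell interiors. With spots confined to the tagged cultures, they should report that brain cells take up transferrin-1 released by the fat body.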